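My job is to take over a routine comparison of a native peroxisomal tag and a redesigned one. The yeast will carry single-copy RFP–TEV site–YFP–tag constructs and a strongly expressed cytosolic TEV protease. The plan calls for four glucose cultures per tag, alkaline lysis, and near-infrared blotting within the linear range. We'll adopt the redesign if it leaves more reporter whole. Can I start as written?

I notice that a band tells me whether a molecule was cut, while our decision depends on where it was cut. Those are equivalent only when the enzyme is confined to one side. An entrance wide enough for bound partners undermines that confinement, because the substrate itself can ferry the enzyme across.

The peroxisome has such an entrance, and TEV probably uses our reporter as its ferry. If the redesign is faster, much of its additional cargo could be cleaved after arrival. Four precise replicates might agree on no improvement, and I'd throw out a better tag.

So I'll change the measurement before starting. Red protein in the organelle must have arrived with its tag attached, even if it has since been severed. I'll image that in living cells, first checking that RFP is punctate without protease and diffuse without a tag. With protease matched between strains, I'll draw peroxisome masks from YFP and calculate B, the background-corrected RFP brightness inside relative to the cytosol.

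Bright dots could fool me, as they hold so little volume. Using f = Bv/(Bv + 1 − v) and a volume share v of about 0.0085, dots twenty times brighter than cytosol represent only about 15% imported. That figure is approximate, but the order holds if both strains share v. We'll adopt the redesign if its f is reproducibly higher.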